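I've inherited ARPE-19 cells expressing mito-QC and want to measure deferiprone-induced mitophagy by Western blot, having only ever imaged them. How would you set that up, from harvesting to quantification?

I'd blot for reporter cleavage with anti-mCherry. Intact mito-QC runs near 60 kDa, and lysosomes release a fairly stable mCherry fragment near 27 kDa. Anti-GFP can work, but its fragment is less durable.

1. Treat six-well cultures at about 60% confluence with fresh 1 mM deferiprone or vehicle for 24 hours. Include deferiprone plus 50 nM bafilomycin for the final 16 hours to test lysosomal dependence.

2. Check for red-only puncta, wash in cold PBS, and scrape into 100 µl RIPA with protease inhibitors. Leave on ice for 20 minutes, then spin at 16,000 g for ten.

3. Heat in reducing sample buffer at 70°C for ten minutes, since boiling can fragment mCherry. Run 20 µg on a 12% gel and transfer to PVDF.

4. Stain for total protein, block in 5% milk, and probe overnight at 4°C, starting at 1:1,000. Detect with a fluorescent or HRP secondary.

5. Using unsaturated images, divide free mCherry by free plus full-length signal across three independent experiments. Deferiprone should raise this fraction, and bafilomycin should blunt the rise.

Loss of HSP60 or citrate synthase is useful, though less sensitive, confirmation. Avoid respiratory chain markers, which iron chelation lowers independently of mitophagy. If cleavage is too faint, measure the mCherry to GFP ratio by flow cytometry.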